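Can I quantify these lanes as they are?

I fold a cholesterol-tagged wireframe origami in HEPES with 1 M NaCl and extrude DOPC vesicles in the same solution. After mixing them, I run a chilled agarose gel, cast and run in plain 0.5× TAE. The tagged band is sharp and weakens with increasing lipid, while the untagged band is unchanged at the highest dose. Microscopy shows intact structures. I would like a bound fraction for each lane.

Best answer: Yes, ordinary densitometry will do. These assays can overstate anchoring when magnesium in the sample or electrophoresis buffer sticks DNA to zwitterionic lipids. You folded in sodium salt and used plain TAE, so there is no magnesium to remove.

Subtract the background, divide each free-band intensity by that of the lipid-free lane, and subtract the ratio from one. Labs have had mixed success with origami under such conditions, so keep checking band quality and the untagged control with each new batch. Your present gel passes both checks.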